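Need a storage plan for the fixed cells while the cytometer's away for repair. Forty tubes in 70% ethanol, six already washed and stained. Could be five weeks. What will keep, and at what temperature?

Keep the ethanol tubes at 4 °C, where they should be fine for five weeks. The six stained samples are unlikely to stay quantitative, so plan to replace or restain them.

1. Leave the unstained cells in their 70% ethanol, upright in a closed box. Evaporation is the main risk, so use tight screw caps or Parafilm, mark the liquid levels and use pencil or ethanol-proof labels. A spark-free freezer at −20 °C is also fine if they're already there, but keep the whole set together.

2. If you have fixed cells left from the six stained samples, prepare those afresh when the cytometer returns.

3. If the six are irreplaceable, try to run them on a borrowed instrument within a day or two, alongside a reference, keeping them dark at 4 °C meanwhile. Otherwise, pellet them, resuspend in a little buffer and return them to 70% ethanol for restaining later. Treat a spare reference the same way to reveal any shift. Don't freeze them in buffer.

4. Once the instrument passes its bead check, wash and stain one expendable sample and check peak width and clumping. Then process the rest using only half of each tube, so you can repeat a run.

Include the same reference in every staining batch, because your old gain settings may give different peak positions after the repair.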